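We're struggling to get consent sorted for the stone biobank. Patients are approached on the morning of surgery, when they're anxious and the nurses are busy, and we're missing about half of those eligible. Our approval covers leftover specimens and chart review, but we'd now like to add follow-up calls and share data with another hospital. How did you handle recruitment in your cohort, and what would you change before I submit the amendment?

I haven't run a cohort myself, but the change I'd make is to move consent away from the morning of surgery. Send a short information sheet with the booking letter, then have a coordinator take consent at the preoperative visit, by phone or electronically. On the day, staff only need to confirm it.

Ask for deferred consent as a fallback, especially for emergencies. The stone is held unused until the patient decides at follow-up, and discarded if they decline or a set period, say 90 days, passes. Before submitting, log the reasons for misses for two weeks, since patients who are never approached need a staffing fix, while refusals suggest a problem with timing or wording.

Give follow-up calls and data sharing separate optional boxes. Include the call script, schedule and maximum number of attempts, and specify which coded data leave the hospital and who holds the key. Word the sharing to cover future approved collaborators and specimens, which may save another amendment. Start the data sharing agreement now, as it often takes longer than ethics review.

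Finally, say what happens to existing participants. Their consent probably doesn't cover either addition, so request permission to recontact them, and ask whether a waiver could cover sharing their existing coded data.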